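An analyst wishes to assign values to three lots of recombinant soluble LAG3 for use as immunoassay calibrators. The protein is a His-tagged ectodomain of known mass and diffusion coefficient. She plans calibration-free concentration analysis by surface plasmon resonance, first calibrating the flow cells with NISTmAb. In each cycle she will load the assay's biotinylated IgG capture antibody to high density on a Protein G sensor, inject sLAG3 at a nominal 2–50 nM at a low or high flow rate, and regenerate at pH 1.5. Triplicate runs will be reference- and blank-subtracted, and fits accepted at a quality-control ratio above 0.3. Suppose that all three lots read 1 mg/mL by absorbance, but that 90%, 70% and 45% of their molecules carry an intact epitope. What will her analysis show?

Surface plasmon resonance responds to mass accumulating at the sensor. When dense capture antibody makes binding at least partly transport-limited, the initial slope depends on the delivery of bindable molecules. Two flow rates, together with the known mass, diffusion coefficient and flow-cell calibration, then give their concentration. Molecules lacking the epitope absorb at 280 nm but flow past without binding, so a wholly inactive lot would give an essentially flat corrected trace.

One possible false signal is direct binding to the sensor. An Fc-fused LAG3 would attach to free Protein G regardless of its epitope, but this His-tagged ectodomain has no Fc. Bulk refractive changes and antibody loss from the surface are handled by the reference and blank subtractions, and fresh antibody in each cycle avoids cumulative damage from the acid. To erase the lot differences, nonspecific binding would have to rival specific capture, which is unlikely at 2–50 nM.

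A second concern is insufficient transport limitation, for example if biotinylation impaired antibody loading or binding. The slopes at the two flow rates would then converge and the concentration would be poorly determined. High loading works against this, and the quality-control ratio above 0.3 tests for it directly. Even the poorest lot supplies about 0.9–22.5 nM active protein, a suitable range, although the weakest injections may be noisier.

The analysis should therefore report about 0.90, 0.70 and 0.45 mg/mL of active sLAG3, revealing a twofold spread that absorbance misses. Any modest error in the shared calibration would shift all three together while preserving their ratios. These values measure protein recognised by this particular capture antibody, and assigning them to the calibrators should remove the lot differences caused by loss of that epitope.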